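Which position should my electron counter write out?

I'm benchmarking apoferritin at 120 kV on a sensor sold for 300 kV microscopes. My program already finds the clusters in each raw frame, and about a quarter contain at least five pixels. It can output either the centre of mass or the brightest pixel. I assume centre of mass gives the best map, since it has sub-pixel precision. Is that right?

A map made on that assumption would have about a quarter of its electrons poorly placed. From five pixels upward, the brightest pixel clearly wins, apparently because a dim backscatter trail tugs the centre of mass off target. But add a third option, which beats both: write 1/N into every pixel of those N-pixel clusters, cutting their high-frequency noise. Keep centre of mass for the smaller ones. The ranking isn't established across sensors, so reconstruct your large clusters all three ways with identical alignments and compare the Fourier shell correlations.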